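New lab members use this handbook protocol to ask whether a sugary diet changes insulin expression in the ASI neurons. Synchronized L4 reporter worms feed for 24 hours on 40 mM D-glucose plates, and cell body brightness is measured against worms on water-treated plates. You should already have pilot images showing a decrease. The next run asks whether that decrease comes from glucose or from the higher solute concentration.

1. Prepare water, D-glucose, L-glucose and sorbitol plates together, with every solute at 40 mM. Sorbitol tests osmolarity, whereas L-glucose tests the need for metabolism.
2. Never drop the sorbitol. L-glucose retains glucose's reactivity and may lower the signal itself, so agreement between the two forms does not establish an osmotic cause.
3. Compare each glucose directly against sorbitol, with confidence intervals, because a nonsignificant sorbitol effect proves little. Similar decreases on all three suggest osmolarity. Decreases confined to the two glucoses favor a sugar effect that is independent of metabolism.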